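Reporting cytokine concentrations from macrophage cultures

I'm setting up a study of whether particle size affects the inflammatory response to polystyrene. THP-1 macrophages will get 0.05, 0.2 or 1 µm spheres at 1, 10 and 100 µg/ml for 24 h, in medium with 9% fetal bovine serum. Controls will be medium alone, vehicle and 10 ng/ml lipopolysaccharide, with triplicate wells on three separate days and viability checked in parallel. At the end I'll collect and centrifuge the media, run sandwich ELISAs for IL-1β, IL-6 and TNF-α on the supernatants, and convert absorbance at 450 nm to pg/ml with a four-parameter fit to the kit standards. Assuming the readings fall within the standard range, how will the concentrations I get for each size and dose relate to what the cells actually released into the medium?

My first thought is that polystyrene binds protein, so the spheres could take up secreted cytokine and make a real response look smaller. That would be worst for the smallest spheres at the highest dose, and could pass for a size effect. At 100 µg/ml, 0.05 µm spheres offer roughly 110 cm² of surface per ml, against about 6 cm² for the 1 µm spheres. At a few tenths of a microgram per cm², I estimate that the larger area holds roughly 20 to 60 µg of protein per ml.

But 9% serum supplies roughly 3 to 4 mg/ml, around a hundred times that capacity, and it coats the spheres before the cells have secreted much. Cytokines arriving at pg/ml to ng/ml would have to compete with a millionfold or so excess of other protein for an occupied surface. Losing enough to hide a response would take strong, selective binding to that coat, which I have no particular reason to expect.

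I also wonder about carryover, since an ordinary spin will leave the 0.05 µm spheres and many of the 0.2 µm spheres in suspension. Could they scatter light at 450 nm or disturb the enzyme reaction? In a sandwich ELISA, the sample is washed out well before colour develops, and serum-coated spheres have little reason to stay on a blocked plate. Any optical contribution should be negligible.

So I expect the concentrations to track what the cells released, within ordinary assay error, at all three sizes and doses. As in any culture, they represent what has accumulated at 24 h, after any uptake and breakdown. A cytokine spike into cell-free medium with and without the top dose of the smallest spheres would document recovery, but I would run the plan as written and read a low value as low release.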